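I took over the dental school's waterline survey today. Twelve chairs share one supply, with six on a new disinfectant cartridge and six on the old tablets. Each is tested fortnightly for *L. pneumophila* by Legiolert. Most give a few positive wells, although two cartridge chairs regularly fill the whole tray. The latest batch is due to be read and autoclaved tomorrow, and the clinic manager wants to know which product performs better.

Those two chairs will drive my comparison, and I don't know what is growing in them. Another bacterium living in their tubing could fill trays repeatedly, even if neighboring chairs give true positives.

So the autoclaving must wait. From every tray, I'll randomly pick ten positive wells across both sizes, or all if there are fewer, for *L. pneumophila* PCR at BSL-2. Any failure means testing that tray's other positives and recomputing MPN from confirmed wells alone. Older readings stay presumptive, so I'll resample and compare products using only verified counts.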